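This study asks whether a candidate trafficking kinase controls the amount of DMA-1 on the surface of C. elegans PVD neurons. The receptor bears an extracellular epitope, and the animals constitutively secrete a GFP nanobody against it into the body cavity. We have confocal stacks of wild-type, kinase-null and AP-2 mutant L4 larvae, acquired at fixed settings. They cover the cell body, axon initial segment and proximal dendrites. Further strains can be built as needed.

Total green will not be treated as surface abundance. Nanobody accompanies receptor into the cell, where continual uptake can maintain more fluorescence than the membrane holds. We therefore predict that impaired endocytosis will give dimmer neurons with fewer puncta. Internal dominance remains an inference, so all interpretation depends on step 1.

1. **Identify the dominant pool.** We will subtract background and calculate the wild-type ratio q of summed punctate to diffuse green. We will bleach both pools of directly tagged receptor, expecting lateral recovery at the surface and little in vesicles. AP-2 and RAB-7 overlap will help distinguish immobile surface clusters from endosomes. If puncta are internal, a complete block causes dimming unless surface signal rises at least (1 + q)-fold.

2. **Establish labeling history.** With a cytoplasmic red tag added, red-only puncta will count as probable biosynthetic carriers, and two-color puncta as currently or formerly exposed receptor. Animals lacking the epitope will test specificity.

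3. **Compare genotypes.** A blinded scorer will measure total green and puncta per micron separately in each region, with the animal as the replicate. Effects will be reported with confidence intervals.

4. **Exclude other causes of dimming.** We will examine red intensity, retention in the cell body and continued nanobody secretion.

5. **Block uptake acutely.** Temperature-sensitive dynamin animals and controls will both spend 4 hours at 32°C. Evidence on this response is qualitative and mixed, so axonal and dendritic puncta will be counted separately. Loss will support endocytic origin. Persistence will prompt verification of the block, followed by reliance on two-color labeling, endosome markers and AP-2 loss.

6. **Measure distribution independently.** We will use a direct endogenous tag, since overexpression can mislocalize receptors.

If internal signal dominates, the controls pass, and the kinase mutant loses both intensity and puncta, we will favor reduced uptake. If surface signal dominates, reduced uptake may instead brighten cells. Any claim about surface abundance will require support from step 6.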